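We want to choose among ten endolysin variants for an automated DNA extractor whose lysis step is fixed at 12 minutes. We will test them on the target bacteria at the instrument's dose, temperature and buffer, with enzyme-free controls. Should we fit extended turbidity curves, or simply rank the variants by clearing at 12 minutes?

Judging mixed performers at one early moment can confuse slowness with inability. Some rats that fail early nicotine training later learn to favor the drug lever, possibly because higher costs make random pressing unrewarding. Endolysin variants can also come good after an hour's lag, so a short assay understates their eventual killing.

That misleads you only if eventual performance is what you want to know. Your extractor moves on at 12 minutes, and an enzyme that starts later is no use to it, however well it finishes.

Take the simple ranking. Read at 12 minutes, correct for the turbidity lost in the controls, and choose the variant that has cleared the most cells by then.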